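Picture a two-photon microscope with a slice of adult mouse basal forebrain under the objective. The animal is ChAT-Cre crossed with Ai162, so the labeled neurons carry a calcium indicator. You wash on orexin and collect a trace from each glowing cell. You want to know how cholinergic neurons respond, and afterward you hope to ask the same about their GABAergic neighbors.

That glow tells you a cell made Cre at some point. For ChAT crosses here, that nearly always means cholinergic, about as reliably as with adult viral labeling. But labs and individual mice disagree, so whichever you use, stain for ChAT and look for nineteen positives per twenty labeled cells. Don't just repeat the breeding with Vgat-IRES-Cre, because most cholinergic neurons may light up too. Instead, give adults Cre-dependent AAV. Start from the patching recipe, about 30 nl and a four-week wait, and check that coverage suffices for imaging.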